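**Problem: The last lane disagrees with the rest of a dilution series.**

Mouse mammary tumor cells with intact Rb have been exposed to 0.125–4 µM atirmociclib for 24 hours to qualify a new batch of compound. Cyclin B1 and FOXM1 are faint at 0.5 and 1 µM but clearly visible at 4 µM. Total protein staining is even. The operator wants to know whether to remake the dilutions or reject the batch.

Measure DNA content in vehicle, 1 µM and 4 µM cultures before discarding anything. Fix the cells in 70% ethanol, stain with propidium iodide and RNase, and exclude doublets during flow cytometry. Count cells and blot for phospho-Rb in parallel.

Good compound can produce this pattern. Cdk4 inhibition empties cells of these markers by arresting them in G1. At several micromolar, atirmociclib may also reach Cdk2 or Cdk1, leaving cells in marker-rich G2/M. Requiring a steady decline could therefore fail a sound batch.

- If G1 rises and phospho-Rb falls, that dose is behaving as intended.
- If G2/M rises while growth remains blocked, suspect additional targets and qualify the batch at lower doses.
- If growth resumes, investigate lost exposure, including dilution errors, or escape from arrest.

Confirm with Rb-null cells and a more selective inhibitor. Substantial activity without Rb should not be credited to Cdk4 alone. The kinase behind the rebound remains unidentified, and human inhibition constants are only a guide for mouse cells, so locate each marker's minimum with replicates.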